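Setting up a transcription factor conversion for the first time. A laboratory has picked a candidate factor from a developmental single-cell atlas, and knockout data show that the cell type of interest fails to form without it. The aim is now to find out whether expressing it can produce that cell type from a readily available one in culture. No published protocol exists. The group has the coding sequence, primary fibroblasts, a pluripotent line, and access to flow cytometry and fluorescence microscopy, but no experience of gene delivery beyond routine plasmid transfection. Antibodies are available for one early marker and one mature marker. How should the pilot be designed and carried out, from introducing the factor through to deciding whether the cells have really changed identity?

Use a doxycycline-inducible vector and try both cell types, with the pluripotent line as the likelier success. PiggyBac suits this group because it needs only transfection. Include a fluorescent reporter and puromycin resistance, co-transfect with transposase at about 4:1 vector to transposase, and select after 48 hours at a dose set by a kill curve. Fibroblasts transfect poorly, so borrow a nucleofector or obtain lentivirus from a core, with biosafety approval.

First validate both antibodies on authentic cells or tissue. Then induce with 0, 0.1 and 1 µg/mL doxycycline in medium that supports the target cell, refreshing it at least every two days. Include reporter-only cells in the same medium, since pluripotent cells differentiate spontaneously. Confirm factor expression at 48 hours, and score markers, morphology and cell numbers on days 4, 7, 14 and 21, in three independent runs.

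Withdraw doxycycline from parallel wells around day 10 and wait two weeks. If the atlas shows the factor peaking and then falling, also try withdrawal after one and four days. Conversion may take days of continuous expression, but leaving such a factor on can hinder maturation, and the best duration is hard to predict. Real conversion means that the mature marker persists with the transgene off, starting identity is lost, and cells perform a characteristic function. Confirm by RNA sequencing against authentic cells, since either marker could simply be a direct target.

The knockout shows necessity, so the factor may be insufficient alone. If only the early marker appears, check whether the withdrawal wells go on to mature before you extend induction or add two or three partners from the atlas. If neither appears, first differentiate the pluripotent cells towards the appropriate germ layer.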